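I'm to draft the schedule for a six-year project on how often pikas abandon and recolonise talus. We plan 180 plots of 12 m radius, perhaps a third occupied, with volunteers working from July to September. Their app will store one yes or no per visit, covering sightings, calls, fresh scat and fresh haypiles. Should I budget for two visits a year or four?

Before counting field days, I notice that every change of status will be read as an event, and every yes as a fact. Across thousands of observations, infrequent errors can rival the real events. RNA aligners do this when they split the odd read between similar repeats: a large dataset acquires splices that no cell ever made.

For me, one neighbour's call or misdated haypile makes an empty plot look colonised, and next year it looks abandoned. If I provisionally allow a 9% false detection chance per visit, independent visits give about 17% of empty plots a false yes with two, and 31% with four. Paying for four would reduce misses while admitting more phantom pikas, and turnover would probably be overstated.

The app has to change before I settle the budget. It must store each sign separately and grade every observation. Mucus-bound fresh scat, a confident sighting, or fresh scat with a fresh haypile will be unambiguous. Other fresh scat, haypiles alone and calls will be ambiguous. Treating the first group as never false lets me estimate true and false detection for each sign. I'll budget four visits in the first year, then simulate from those rates to see whether two would provide enough confirmations.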